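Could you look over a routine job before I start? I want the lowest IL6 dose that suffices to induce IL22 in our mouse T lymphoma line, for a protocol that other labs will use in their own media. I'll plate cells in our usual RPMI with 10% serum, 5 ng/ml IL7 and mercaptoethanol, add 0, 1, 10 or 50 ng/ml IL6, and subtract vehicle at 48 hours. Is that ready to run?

**Reply:** You'll be measuring a threshold alongside a biologically active supplement, then exporting it to places that may lack that supplement. Something present throughout an experiment can strengthen the treatment without raising the baseline. The control has no treatment to strengthen, so subtracting it corrects none of this.

Your supplement is IL7. If it boosts the lower IL6 doses, you'll recommend too little, and labs without IL7 may get barely any signal.

In at least one mouse lymphoma line, 5 ng/ml IL7 is enough to synergize with IL6 while inducing little IL22 alone, so add a second arm. Wash the cells thoroughly, prepare cells and stimuli in IL7-free medium, and run all four doses with and without IL7 restored. Subtract each arm's own zero-IL6 wells. Count viable cells in every well and repeat the calculation per live cell, so that extra cells aren't mistaken for extra secretion. Take your recommended dose from the IL7-free arm, provided it stays healthy, and list the dose with IL7 separately.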